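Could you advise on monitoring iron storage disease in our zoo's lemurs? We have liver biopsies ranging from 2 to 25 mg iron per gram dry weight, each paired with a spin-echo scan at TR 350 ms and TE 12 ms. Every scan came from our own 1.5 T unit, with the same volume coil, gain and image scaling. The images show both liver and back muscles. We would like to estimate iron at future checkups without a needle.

Build your curve from liver brightness alone. It is customary to divide by back muscle to cancel scanner scaling, but your fixed settings leave little to cancel. The muscle's own fluctuations would still enter every estimate, and at your short TR and moderate iron levels they can outweigh any benefit.

1. On a central slice, take the mean intensity, S, of about 10 × 10 mm of uniform liver, clear of vessels and artifacts. Record a matching paraspinal region too.
2. Fit ln(biopsy iron) = a + b × S by Passing–Bablok regression, leaving S unlogged. Expect a negative slope.
3. Estimate iron as exp(a + b × S).
4. Repeat with liver/muscle, leaving out one lemur at a time for both measures. Adopt the ratio only if its percentage errors are smaller.

That check matters because the supporting evidence is thin and comes from another species. Fibrotic livers need their own validation. Scan a phantom regularly to catch drift, and stop using the curve if the gain, coil, scaling or scanner changes.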